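A pressure difference of a few centimetres of water usually quiets a two-valve length of rat lymph vessel, yet seldom affects a healthy four-valve length. The longer tube probably admits too little flow to trigger the response.

A partly disabled CRISPR system can also register nothing, allowing phage plaques although it still excludes plasmids. Successive infections probably hide its remaining strength. Each blank comes from conditions that only a stronger responder can satisfy.

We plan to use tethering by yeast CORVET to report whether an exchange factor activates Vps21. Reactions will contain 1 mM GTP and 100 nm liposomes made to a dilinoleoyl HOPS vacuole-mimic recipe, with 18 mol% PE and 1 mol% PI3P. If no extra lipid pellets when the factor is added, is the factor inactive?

That would not follow. The reporter is working under conditions chosen for something else, and below its threshold it stays silent whatever happens upstream. HOPS matches the short vessel or intact defence, whereas CORVET has too little PI3P to respond well. A good exchange factor could be rejected.

Unlike the plaque test, this assay can be kept. Yeast CORVET tethers efficiently at about 10 mol% PI3P, so supply that and cut PC to 37.6 mol%. Keep the complete dilinoleoyl background, as PC/PE alone will not serve. Before judging the factor, confirm that these liposomes pellet above a Rab-free control when Vps21 is loaded chemically, using GTP and EDTA followed by magnesium.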